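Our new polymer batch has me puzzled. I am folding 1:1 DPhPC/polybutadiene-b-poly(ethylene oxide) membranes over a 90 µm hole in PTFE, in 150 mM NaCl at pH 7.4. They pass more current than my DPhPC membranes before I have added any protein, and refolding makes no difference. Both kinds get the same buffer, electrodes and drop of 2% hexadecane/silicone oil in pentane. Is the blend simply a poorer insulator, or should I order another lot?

Try hexadecane without the silicone oil before you buy anything. Pure DPhPC seals with either pretreatment, but the blend is reported to seal with hexadecane and leak with the mixture. Your good lipid membranes therefore do not clear the oil of suspicion. Nor does refolding, because every new membrane rests on the same oily rim.

Here is how to settle the question.

1. Plan four conditions, namely lipid and blend, each with your current mixture and with 4% v/v hexadecane in pentane. Keep the polymer lot and buffer fixed, and prepare several independent membranes per condition.
2. Reserve new films, a silicone-free chamber and a clean dispenser for the hexadecane conditions. Carryover would defeat the comparison.
3. Apply one drop of the assigned pretreatment, and let the pentane evaporate for around two minutes.
4. Fill with buffer and spread the lipid or blend from a 5 mg/mL pentane solution. Draw the buffer down past the hole, bring it up again, and leave the membrane for five to ten minutes.
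5. Measure capacitance. An unusually low value suggests that oil is plugging the hole, which can masquerade as an excellent seal.
6. With protein still absent, read the settled current at 0 and 100 mV and use G = [I(V) − I(0)]/V. A working target is below 0.1 nS.
7. Compare the conditions. If the excess appears only where blend meets silicone oil, keep your polymer and adopt hexadecane for both compositions. If the blend also leaks on clean hexadecane films, the stock deserves investigation. If everything leaks, inspect the film and chamber.

I cannot tell you how large an improvement to expect. The observation is qualitative and comes from a copolymer with blocks near 650 and 350 g/mol, so your own comparison matters especially if yours differs. When you move on to pores, remeasure their conductance, as the blend may select a different oligomeric size.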